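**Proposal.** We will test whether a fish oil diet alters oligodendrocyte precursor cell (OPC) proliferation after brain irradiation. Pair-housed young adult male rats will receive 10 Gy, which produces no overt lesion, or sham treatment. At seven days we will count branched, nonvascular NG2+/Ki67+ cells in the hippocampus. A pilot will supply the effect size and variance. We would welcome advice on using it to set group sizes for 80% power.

**Review.** The power calculation inherits an assumption: that a lineage marker remains exclusive after an insult. Specificity shown in one state often fails in another, because different cells are active. In worms, a promoter used to target neurons can switch on in the aging gut, so an apparently neuronal effect may be intestinal.

Here NG2 can admit microglia to the count. The pilot would overestimate dividing OPCs, and its effect size and variance would blend two populations. You might size the experiment to detect a dietary effect on microglia, then report it as one on OPCs. More rats would not remove that bias.

Even without a lesion, dividing microglia can label for NG2 and keep extensive branches. Expect them to increase about eightfold in your irradiated animals, although the share carrying NG2 is unknown. Please add the microglial marker Iba1 to the Ki67/NG2 stain in every pilot group. Score labeling around individual nuclei in stacks with 0.5 µm steps, and exclude every Iba1+ cell from the OPC tally. Then calculate group sizes from the between-rat variance and effect size for dividing, nonvascular NG2+/Iba1− cells.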